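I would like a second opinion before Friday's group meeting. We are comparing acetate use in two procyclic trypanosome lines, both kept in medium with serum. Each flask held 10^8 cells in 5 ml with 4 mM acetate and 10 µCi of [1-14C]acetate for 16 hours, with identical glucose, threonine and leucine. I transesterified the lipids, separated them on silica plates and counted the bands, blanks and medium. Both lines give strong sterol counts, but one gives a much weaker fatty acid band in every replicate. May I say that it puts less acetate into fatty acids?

A tracer is detected against whatever amount of that isotope the sample already contains. With 13C, every lipid carries a natural background, so a large fatty acid pool filled partly from serum can conceal substantial incorporation. Weak enrichment would then be poor evidence of weak synthesis.

Your flasks contained 14C, and you counted whole bands. Its natural background is negligible, and unlabelled serum lipid neither adds counts nor reduces the radioactivity incorporated. Your straightforward reading is right, so proceed with the normal calculation.

1. Subtract the blank from each band, working in dpm.
2. Divide by the medium's measured dpm per nmol of total acetate. Your recipe should give about 1,110.
3. Divide by 16 hours and express the result per 10^8 cells.
4. Compare the lines using the variation among replicate flasks, showing fatty acids and sterols separately.

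You can report lower acetate incorporation into fatty acids in that line. Keep the claim to retained acetate label, since the assay does not count fatty acids made from other precursors.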